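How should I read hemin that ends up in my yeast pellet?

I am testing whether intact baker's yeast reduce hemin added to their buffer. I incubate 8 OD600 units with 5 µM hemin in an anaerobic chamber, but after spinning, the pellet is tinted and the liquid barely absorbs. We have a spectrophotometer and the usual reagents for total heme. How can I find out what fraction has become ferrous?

Bound hemin can keep being reduced while you extract it. On cells, the usual 40% pyridine reagent makes the ferrous signal climb, probably because damaged membranes leak reductants. At 10–20%, it stays fairly steady, even in alkali.

Staying anaerobic, resuspend your pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then spin immediately. Only now raise pyridine to 20%, mixing 500 µL supernatant, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Read it sealed. Your fraction is baseline-corrected A557 before dithionite divided by A557 afterward.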